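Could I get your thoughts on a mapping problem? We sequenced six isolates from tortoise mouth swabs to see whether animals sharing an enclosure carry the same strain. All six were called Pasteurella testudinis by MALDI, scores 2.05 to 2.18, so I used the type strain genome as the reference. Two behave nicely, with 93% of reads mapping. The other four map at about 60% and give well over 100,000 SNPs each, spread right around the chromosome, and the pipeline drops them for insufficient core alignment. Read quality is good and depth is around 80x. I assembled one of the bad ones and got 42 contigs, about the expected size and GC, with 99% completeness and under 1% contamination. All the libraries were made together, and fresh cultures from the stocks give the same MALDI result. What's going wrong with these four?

Those four are most likely a different, related species that MALDI calls P. testudinis because it's the nearest library entry. A close relative with no entry of its own can share enough protein peaks to score above 2.0. Genome-wide divergence with a clean, complete assembly points to the wrong reference. Such false matches vary between labs and libraries, so check with your genomes.

1. Assemble all six and compare them with each other and the type strain using FastANI. Values below about 95% indicate separate species.
2. Identify the outliers with GTDB-Tk or TYGS. They may be undescribed, so use the genus plus "sp." if no type strain matches.
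3. Map each group to its own best assembly, mask recombination and count SNPs. Alternatively, compare them without a reference using SKA2.

Don't loosen the filters to force them through. Isolates of different species can't be the same strain, but the four could still match each other. Tortoises may carry both, so test several colonies per animal before ruling out sharing.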